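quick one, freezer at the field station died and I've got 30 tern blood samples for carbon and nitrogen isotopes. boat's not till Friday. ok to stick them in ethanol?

Yes, 70% ethanol is a common fallback for bird blood and usually has little effect on nitrogen, though it can shift carbon slightly. Use at least three volumes per volume of blood, avoid denatured ethanol, label in pencil and tell the lab.

If you can, drying is safer for carbon, especially for plasma. Spread each sample thinly on clean glass, dry in air or at up to 60°C, and seal with silica gel. Either way, do it today and treat all 30 alike.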